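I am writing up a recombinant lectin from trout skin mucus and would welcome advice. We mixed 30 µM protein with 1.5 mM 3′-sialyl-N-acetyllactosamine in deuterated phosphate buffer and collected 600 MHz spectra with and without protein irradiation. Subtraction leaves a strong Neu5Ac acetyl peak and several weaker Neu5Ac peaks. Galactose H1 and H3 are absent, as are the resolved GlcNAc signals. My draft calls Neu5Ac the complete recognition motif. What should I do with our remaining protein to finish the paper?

Hold that sentence until you have tested two more ligands, 2-O-methyl-α-Neu5Ac and 6′-sialyl-N-acetyllactosamine. The first asks whether the terminal sugar binds by itself, and the second asks whether its attachment matters.

The missing galactose H3 seems persuasive because position 3 carries the linkage. However, your saturation transfer difference (STD) experiment sees only nonexchangeable protons within roughly 5 Å of protein protons. Galactose could be making essential contacts through O4 and C6, with its hydrogen bonds unseen and the relevant protons lost among overlapping peaks. Removing contacts worth only 1.4 kcal/mol raises Kd about tenfold, which can make weak binding undetectable.

First, make matched samples of your original glycan and both new ligands, using 30 µM protein and 2 mM sugar. Acquire at 285 K with 2 s saturation.

Second, compute (Ioff − Ion)/Ioff for every resolved proton, where Ioff is the reference intensity and Ion is the intensity with the protein saturated. List crowded positions as undetermined.

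Third, if you want an internal positive control, combine the isomers and follow their distinct Neu5Ac equatorial H3 signals. Trust a silent isomer only after running it alone, because the other may outcompete it.

Fourth, let the pattern decide your wording. Three binders support your draft, although their affinities may differ. Binding by the original alone means that galactose and the α2,3 linkage probably belong in the motif. Failure of just the 6′ isomer suggests steric hindrance, whereas failure of just the glycoside suggests additional contacts available with either linkage.

Finally, confirm by competition, affinity measurements or a complex structure. Loss of signals with a folded, site-blocking mutant would support specificity.

State the tested concentration beside each negative, and use another assay if slow dissociation could explain it. Evidence for hidden requirements is too sparse to predict which outcome you will get.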